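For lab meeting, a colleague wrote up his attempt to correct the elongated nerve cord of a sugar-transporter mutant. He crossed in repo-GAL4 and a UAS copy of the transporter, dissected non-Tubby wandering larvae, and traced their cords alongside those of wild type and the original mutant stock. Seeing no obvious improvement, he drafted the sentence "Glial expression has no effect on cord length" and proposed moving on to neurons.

Excluding Tubby larvae was sensible, since a short body reduces cord elongation. The conclusion, however, assumes that the driver does nothing to the cord. In fact, repo-GAL4 is a lethal insertion in repo, which controls glial differentiation. In a susceptible mutant, a single copy may add something approaching half the cord's length, enough to mask substantial rescue. The evidence is thin and may not extend to this mutant, so he must check directly.

He should repeat the dissections with homozygous mutants carrying only the driver (D), matched to the rescue larvae (R) for driver chromosome and imaging reporter. Rescue is the difference in means, D − R, reported with its confidence interval. Dividing by D − W, where W is wild type, gives the fraction rescued. Keeping the original mutants (M) also gives the driver's effect, D − M. His present comparison mixes the two, because R − M = (D − M) − (D − R).

For now, the sentence should read "Normal cord length was not restored." Glia remain a candidate, and any rescue that emerges should be confirmed with an independent driver.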